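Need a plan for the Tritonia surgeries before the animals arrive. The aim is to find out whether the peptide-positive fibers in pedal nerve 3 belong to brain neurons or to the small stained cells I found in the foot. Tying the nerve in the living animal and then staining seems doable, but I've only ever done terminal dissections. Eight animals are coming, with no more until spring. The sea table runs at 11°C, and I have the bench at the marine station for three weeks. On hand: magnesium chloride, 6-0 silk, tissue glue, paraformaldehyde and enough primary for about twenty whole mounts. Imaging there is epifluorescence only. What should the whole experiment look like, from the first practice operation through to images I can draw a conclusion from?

I'd tie one pedal nerve 3 per animal, using the opposite nerve as the control. While the others settle for two days, use one for terminal practice and a staining test.

Operate on two on day 3. Inject isotonic magnesium chloride (about 0.35 M) gradually until relaxed, make a small dorsal incision over the brain, and place two tight silk ties 2 mm apart. Suture, seal sparingly with glue, and recover separately in flowing seawater. If both recover, do four on day 5, keeping one spare. Fix the pair on day 8 and the rest on day 13, since staining can take days to change in the cold and the timing in Tritonia is uncertain.

Fix nerves pinned, with brain attached, in 4% paraformaldehyde overnight at 4°C. Block with serum and 1% Triton, then allow three days in primary and one in secondary, washing thoroughly. Include foot tissue and a control without primary.

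Photograph both sides at identical, unsaturated exposures and compare background subtracted intensity with the control nerve over 200 micrometers, near the ties and farther out. Disconnected axons may fade without any buildup appearing. Consistent fading on the foot side or buildup on the brain side indicates brain neurons, and the reverse, peripheral cells. Buildup on both suggests mixed fibers or returning vesicles. No change is inconclusive. The middle segment controls for injury.

If survival is poor, keep ligated brain, nerve and foot preparations in filtered seawater at 11°C for three days, and some longer if healthy.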